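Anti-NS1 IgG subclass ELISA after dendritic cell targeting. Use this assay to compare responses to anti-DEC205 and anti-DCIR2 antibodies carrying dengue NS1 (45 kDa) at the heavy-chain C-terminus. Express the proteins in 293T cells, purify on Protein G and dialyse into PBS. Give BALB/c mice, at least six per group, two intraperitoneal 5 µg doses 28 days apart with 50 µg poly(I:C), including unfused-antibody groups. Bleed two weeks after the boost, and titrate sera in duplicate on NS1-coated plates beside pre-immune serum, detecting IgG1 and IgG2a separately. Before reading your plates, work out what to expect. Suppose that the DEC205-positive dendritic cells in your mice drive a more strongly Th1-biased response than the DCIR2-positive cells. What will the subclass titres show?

I'll start with how much antigen arrives. An antibody carrying two NS1 molecules weighs about 240 kDa, so 5 µg is roughly 20 pmol, or 10¹³ molecules. A million or so target dendritic cells with perhaps 10⁵ receptors each offer roughly 10¹¹ sites. Both subsets should be well supplied, even though the DCIR2 subset is larger, with antigen left over for B cells. Interferon-gamma from Th1-type help then favours switching to IgG2a, which BALB/c mice make, while IL-4 favours IgG1.

Could the poly(I:C) saturate that bias? A 50 µg dose induces type I interferon within hours, while antigen is being presented, and should promote IgG2a in both groups. To erase the contrast, it would have to drive switching almost to its ceiling regardless of the presenting cell. BALB/c mice generally retain substantial IgG1 with this adjuvant, so I expect room for the supposed difference to show.

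I also wonder whether the subclasses compete on the plate. A well holds roughly a picomole of NS1. Serum with, say, 100 µg/mL of specific antibody supplies about 0.7 pmol in 100 µL at 1:100, so competition is plausible there. At 1:10,000 it supplies a hundredth of that, leaving antigen in large excess, so endpoint titres should be unaffected. Two weeks after the boost is also ample time for switched antibody to accumulate.

I therefore expect both fusion groups to make anti-NS1 IgG1 and IgG2a, with a higher IgG2a:IgG1 ratio after DEC205 targeting and a response relatively richer in IgG1 after DCIR2 targeting. Pre-immune and unfused-antibody sera should stay at background. Absolute IgG2a need not be higher with DEC205 if the overall responses differ in size. I would calculate the ratio for each mouse and compare groups, rather than treating a ratio of one as the dividing line, because the two detection reagents differ in sensitivity.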